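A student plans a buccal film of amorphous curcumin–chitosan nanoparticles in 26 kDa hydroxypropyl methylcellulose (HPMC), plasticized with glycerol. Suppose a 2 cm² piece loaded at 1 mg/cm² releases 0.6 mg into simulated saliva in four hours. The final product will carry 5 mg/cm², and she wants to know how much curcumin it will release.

**1. Can she count on somewhere between 0.6 and 3 mg?**

No. Release from this formulation collapses at 5 mg/cm², to a few percent of the dose. A fivefold increase in loading can cut the released mass by more than half, so even 0.6 mg is not a lower bound. The cause is not established.

**2. Which measurement reveals the problem?**

She needs a dissolution test at 5 mg/cm² beside the 1 mg/cm² control. For each, she should calculate released mass as concentration times medium volume, allowing for samples withdrawn, and compare mass as well as percentage. Entrapment, weight and thickness checks miss the failure.

**3. What should she change?**

She should change the matrix, because hydroxypropyl starch releases most of the dose. Replacing glycerol with propylene glycol does not restore release, and a little polyvinyl alcohol or alginate helps only at low loading. She should use 15% w/v hydroxypropyl starch, pregelatinized at 80 °C, with 5% w/w glycerol, cast 4 mm deep and dried at 60 °C for 3 hours. That film is thicker, narrowly misses the content uniformity limit and shows some crystallization in accelerated storage, so she should check those properties alongside release.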